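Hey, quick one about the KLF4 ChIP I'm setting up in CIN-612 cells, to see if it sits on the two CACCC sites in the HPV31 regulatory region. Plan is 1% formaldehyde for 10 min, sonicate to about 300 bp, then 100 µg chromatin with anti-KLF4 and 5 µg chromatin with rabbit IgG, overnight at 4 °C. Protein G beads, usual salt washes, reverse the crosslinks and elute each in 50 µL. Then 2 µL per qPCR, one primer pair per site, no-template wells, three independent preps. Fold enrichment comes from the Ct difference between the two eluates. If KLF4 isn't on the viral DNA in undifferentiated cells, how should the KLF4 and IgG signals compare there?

The numbers to put side by side are 100 µg of chromatin in the KLF4 tube and 5 µg in the IgG tube. Both end up in 50 µL and you assay 2 µL of each, so nothing downstream corrects that twentyfold difference.

Every ChIP carries over some DNA nonspecifically on the beads and antibody, and that background generally grows with the chromatin supplied. As a rough illustration, 0.01% carryover would give material from 10 ng of chromatin in the KLF4 eluate and 0.5 ng in the IgG eluate. CIN-612 cells carry many viral episomes each, so this background should amplify readily. Twentyfold more template is about 4.3 cycles, as large as many real transcription factor enrichments.

Could the beads saturate and even things out? Their nonspecific sites would have to be nearly full at 5 µg, which is unlikely, and DNA carried in residual liquid would still scale with concentration. Partial saturation could shrink the gap, while a stickier KLF4 antibody could widen it. No-template wells won't reveal any of this, and all three preps will reproduce it.

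So with no KLF4 on the viral DNA, I would still expect the KLF4 eluate to come up roughly four cycles earlier than IgG at both sites. That would read as something approaching twentyfold enrichment, although the exact size is uncertain, and it would look just like binding.

Split each prep into equal amounts of chromatin, with the same antibody mass, beads and volume, and save an input aliquot so you can express both as percent input. Simply dividing by twenty is less reliable because background may not scale exactly. Also add primers for a known cellular KLF4 target and for a viral region a few kilobases away without the motif, which tests for indiscriminate recovery at the same copy number. With matched inputs, no binding should give KLF4 and IgG signals close to each other, and no excess at the CACCC sites over the distant region.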